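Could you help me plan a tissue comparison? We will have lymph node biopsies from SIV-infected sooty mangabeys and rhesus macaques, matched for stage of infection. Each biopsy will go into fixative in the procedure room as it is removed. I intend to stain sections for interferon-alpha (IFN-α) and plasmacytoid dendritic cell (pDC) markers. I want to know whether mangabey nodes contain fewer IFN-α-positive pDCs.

Your design supports an ordinary tissue comparison. Timing becomes a concern when living blood cells are stimulated in culture and treated with brefeldin A to hold cytokine inside them. In that assay, unconfirmed observations suggest that a few hours' wait before stimulation greatly weakens mangabey pDCs, and that a late block lowers staining in both species. Your biopsies are fixed as they come out, so they preserve what was in the node at that moment. There is no culture or secretion block to schedule.

1. Use the same fixative, fixation time and approximate tissue thickness for both species, since these affect how well antibodies bind. Sample the same anatomical site where you can.

2. Confirm that the IFN-α antibody and pDC markers work in fixed tissue from each species. Include known positive material and an isotype control to establish real signal and background.

3. Put both species in every staining run. Keep antigen retrieval, antibody concentrations and imaging settings constant, so that a batch difference cannot pass for a species difference.

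4. Code the slides, and choose fields by a rule set in advance. Cover comparable regions in several sections from each node, because pDCs are unevenly distributed.

5. Count all pDCs and IFN-α-positive pDCs. Report positive cells per square millimetre and as a fraction of pDCs. Together these distinguish a node with fewer pDCs from one in which a smaller share of them stain.

6. Calculate one value per animal for each measure, and compare the species with confidence intervals. Fields from the same animal are not independent replicates.

Go ahead with the collection as you have described it. If the controls work and mangabey counts are consistently lower, conclude that their nodes contain fewer detectably IFN-α-positive pDCs at that stage of infection.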